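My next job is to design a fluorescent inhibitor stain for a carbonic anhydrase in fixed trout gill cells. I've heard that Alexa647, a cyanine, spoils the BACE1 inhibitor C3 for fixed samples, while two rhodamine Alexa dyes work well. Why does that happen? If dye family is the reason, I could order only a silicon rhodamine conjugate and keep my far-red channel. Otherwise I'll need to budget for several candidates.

The cause hasn't been settled. Dye family might account for the more than 100-fold potency gap on C3, but so might Alexa647's extra charge or its built-in spacer. Why that conjugate stains live overexpressing cells and then fails on fixed ones is unknown.

That leaves me no rule for predicting a good dye. Rhodamines aren't automatically harmless either, since a silicon rhodamine with its linker can cost an inhibitor about 100-fold in potency. What I can carry over is that a dye may change binding even where it faces solvent.

So I need measurements on my own compound. I'll assay every conjugate alongside the unlabeled parent by one method. Then I'll give live and fixed gill cells the same staining treatment, preincubating half of each with free inhibitor. I'm looking for fixed-cell signal that the preincubation removes. If a candidate manages that only in live cells, I'll move to the next dye.

I'll budget for small batches with silicon rhodamine, Alexa488 and Alexa568, and scale up whichever gives the clearest blockable staining in fixed gill cells.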